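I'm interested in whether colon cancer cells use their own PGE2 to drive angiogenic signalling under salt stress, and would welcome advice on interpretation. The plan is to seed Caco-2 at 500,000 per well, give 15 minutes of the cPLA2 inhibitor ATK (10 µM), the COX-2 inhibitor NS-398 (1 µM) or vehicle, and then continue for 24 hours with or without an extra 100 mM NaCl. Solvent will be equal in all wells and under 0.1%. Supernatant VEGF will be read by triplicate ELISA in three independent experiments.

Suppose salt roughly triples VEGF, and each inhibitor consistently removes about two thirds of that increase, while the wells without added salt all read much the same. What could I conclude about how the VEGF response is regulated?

I first ask what differs between inhibited and vehicle wells besides prostanoid synthesis. Solvent is matched, but off-target actions wouldn't cancel, and ATK also inhibits other lipid hydrolases. However, NS-398 is fairly selective at 1 µM, and these chemically unrelated drugs block successive steps. Separate side effects would have to produce the same reduction while both sparing basal VEGF, which is much less likely than their shared pathway being responsible.

Could cell loss differ? The unsalted wells argue against general toxicity, though they can't exclude toxicity under salt. VEGF falls from about 3 to 1.7 times baseline, so each drug would need to remove roughly 45% of the secreting cells, only in salt. That seems unlikely at these doses, and an endpoint cell count would reveal it.

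I would conclude that about two thirds of the salt-induced VEGF increase depends on cPLA2 and COX-2 activity, consistent with the cells' own prostanoids promoting it. PGE2 is the leading candidate, but both drugs also suppress other prostanoids, so naming it requires measuring PGE2 and restoring the response by adding it back. The remaining third could reflect incomplete inhibition or a parallel osmotic pathway.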